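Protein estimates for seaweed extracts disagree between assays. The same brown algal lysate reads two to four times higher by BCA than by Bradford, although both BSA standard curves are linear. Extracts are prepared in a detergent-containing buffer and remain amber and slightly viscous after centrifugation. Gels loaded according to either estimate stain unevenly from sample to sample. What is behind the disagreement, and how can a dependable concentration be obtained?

The likeliest cause is phlorotannins, the brown algal polyphenols, which reduce copper and inflate BCA readings. The amber colour fits. Bradford is unreliable here too, because detergent and phenolics disturb dye binding, and algal proteins often respond less than BSA. The viscosity is probably alginate and fucoidan, perhaps with DNA, which spoil pipetting and migration. Linear curves with clean BSA test none of this.

I would clean up the protein before measuring it:

1. Grind about 100 mg of frozen tissue with 10 to 20 mg of PVPP to bind phenolics. Wash with cold 10% TCA in acetone, then twice with 80% acetone.
2. Suspend in 0.8 mL of 0.1 M Tris at pH 8, 30% sucrose, 2% SDS and 2% mercaptoethanol. In a fume hood, mix with an equal volume of Tris-buffered phenol and spin at 10,000 g for five minutes.
3. Collect the upper phenol phase, avoiding the interface. Most polysaccharide stays behind.
4. Add five volumes of 0.1 M ammonium acetate in methanol and leave at −20 °C for at least two hours. Pellet, then wash twice with the same solution and twice with 80% acetone, since residual phenol and reductant also inflate BCA.
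5. Dry only briefly, or the pellet will resist dissolving. Dissolve in 1 to 2% SDS in Tris and run BCA with standards in the same buffer. Add reductant afterwards.

To confirm the interference and its removal, assay crude and cleaned extracts at three dilutions, with and without a BSA spike. Look for corrected concentrations that agree and recovery of about 90 to 110%. Phenolic background can pass both checks, so also try BCA reagents on a protein-free ultrafiltrate, where colour indicates interference. Evenly stained lanes are the final test.

For existing lysates, methanol and chloroform precipitation is quicker, though less thorough. If estimates remain erratic, run a Coomassie gel and adjust loads by whole-lane intensity against one pooled reference extract.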